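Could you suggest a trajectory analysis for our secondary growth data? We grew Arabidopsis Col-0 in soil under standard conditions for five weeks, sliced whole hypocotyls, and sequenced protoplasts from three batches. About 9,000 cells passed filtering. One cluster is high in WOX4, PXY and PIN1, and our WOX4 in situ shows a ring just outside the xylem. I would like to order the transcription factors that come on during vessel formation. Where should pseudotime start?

Most people would start at the cluster where the cambial markers peak, and for your material that is the right choice.

It can go wrong in debarked woody stems such as poplar. Peeling removes most cambial initials, and ray parenchyma expresses the same three genes, so an endpoint can pass for the origin, even by in situ. Such samples call for identifying rays, vessels and fibers against microdissected transcriptomes before assigning direction. Normally grown Arabidopsis has no rays, however, so you can proceed without those references.

1. Confirm that the candidate cluster appears in all three batches and is not defined by doublets, low counts or protoplasting stress.

2. Look for ANT in or beside it, and for PEAR1 in early phloem. Whole hypocotyls contain both tissues, and this checks that digestion released them.

3. Label developing vessels with established markers such as VND6, VND7 and XCP1, and phloem with APL.

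4. Keep the cambial and xylem clusters, recompute the neighbor graph, and root pseudotime in the WOX4/PXY/PIN1 cluster.

5. Score meristem and secondary-wall gene sets along the path. The first should peak at the root, and the second should rise toward vessels.

6. Fit each transcription factor's expression against pseudotime, rank the factors by onset, and see whether the order holds in each batch.

7. Probe a few early and late genes in sections. Early ones should appear nearer your WOX4 ring, and later ones in differentiating vessels further inward.

Results on these markers are mixed between labs and may not carry over to every tissue, so use those sections to check that position and pseudotime agree in your plants. Report the order as inferred, since you have not traced lineages.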